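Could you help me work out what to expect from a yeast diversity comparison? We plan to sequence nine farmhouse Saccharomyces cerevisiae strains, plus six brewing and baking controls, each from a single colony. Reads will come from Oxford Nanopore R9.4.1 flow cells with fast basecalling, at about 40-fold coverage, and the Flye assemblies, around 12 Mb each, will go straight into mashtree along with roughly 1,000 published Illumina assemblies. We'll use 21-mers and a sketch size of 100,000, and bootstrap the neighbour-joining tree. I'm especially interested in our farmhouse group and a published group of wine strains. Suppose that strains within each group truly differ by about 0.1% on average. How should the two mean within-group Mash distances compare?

Mash responds to the fraction of 21-mers shared between assemblies. A true variant and a consensus error each disrupt up to 21 of them, so the two are indistinguishable. A true divergence of 0.1% should give a distance near 0.001, and Illumina errors are usually too rare to change that much.

The nanopore assemblies are different. R9.4.1 reads with fast basecalling, assembled by Flye without further polishing, leave roughly one to several errors per thousand bases, largely homopolymer indels. That equals or exceeds the biological signal. Errors shared by two assemblies cancel, but many vary between them at 40-fold coverage. Just 0.05% unshared error in each would double the distance. Even nine identical strains could therefore appear as diverse as the wine group. A large sketch and bootstrapping only measure this inflated distance more precisely.

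Differences in completeness matter less. An extra 1% of distinct sequence in one assembly adds only about 0.0002, and each within-group comparison uses a single technology.

The farmhouse mean should therefore come out clearly higher, roughly 0.002 to 0.005 against about 0.001 for the wine strains, despite equal true diversity. Shared errors may also draw the farmhouse strains and the six controls together in the tree. Before comparing diversity, the assemblies should be polished with Illumina reads, or both groups compared using filtered SNPs against one reference. Sequencing a strain with a published Illumina assembly twice through the nanopore pipeline would measure the error floor.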